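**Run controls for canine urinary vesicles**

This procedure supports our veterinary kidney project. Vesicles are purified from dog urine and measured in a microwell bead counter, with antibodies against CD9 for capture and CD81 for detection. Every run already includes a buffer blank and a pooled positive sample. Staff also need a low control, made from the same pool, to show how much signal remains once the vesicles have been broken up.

Make the low control by sonication alone, starting with 20 minutes. Do not substitute Tween-20, which can lift the count to between two and three times its original level. The likely reason is that one vesicle becomes several remnants, each recognized by both antibodies.

1. Take matched portions of the pool and add no detergent, so that sonication is the only difference.
2. When qualifying a sonicator, treat portions for 0, 5, 10, 20 and 30 minutes. Power varies between machines, and the sparse evidence behind this procedure concerns plasma vesicles and another marker pair.
3. Keep the tubes cool throughout, because heat can damage the antigens.
4. Measure equal inputs with the buffer blank, so that loading cannot explain a drop.
5. Record (treated − blank)/(untreated − blank), using average enzymes per bead. This gives the share of signal left.
6. Standardize on the shortest duration giving a stable reading near the blank. Stopping earlier may leave the markers paired.
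7. Where single-protein assays are available, verify that CD9 and CD81 persist, because antigen loss can imitate successful disruption.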